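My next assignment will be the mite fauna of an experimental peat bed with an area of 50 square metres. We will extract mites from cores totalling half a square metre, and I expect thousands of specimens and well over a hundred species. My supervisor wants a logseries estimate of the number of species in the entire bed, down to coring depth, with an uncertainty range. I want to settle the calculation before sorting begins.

The species in a set of cores can be treated as a binomial draw from the bed's full list, with a detection probability that, under the logseries, depends on both the cored area and the total area. The area-based variance is built on this, and it gives about 95% coverage when that model holds.

I will need it, because my cores take only 1% of the bed. Fisher's familiar variance would leave my standard error too small by a factor of about three to five, however well the logseries applied.

Once I have s species among n mites, I will solve s = α ln(1 + n/α). Using a = 0.5 and A = 50, I will work out ω = aα/n, then S = α ln(1 + A/ω), then U = S − s, x = a/(a + ω) and X = A/(A + ω). These give

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Mites aggregate, and whether the coverage survives clumping is an open question. I will hand in S ± 1.96√Var(S), explaining that it assumes a logseries throughout the bed and makes no allowance for aggregation.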